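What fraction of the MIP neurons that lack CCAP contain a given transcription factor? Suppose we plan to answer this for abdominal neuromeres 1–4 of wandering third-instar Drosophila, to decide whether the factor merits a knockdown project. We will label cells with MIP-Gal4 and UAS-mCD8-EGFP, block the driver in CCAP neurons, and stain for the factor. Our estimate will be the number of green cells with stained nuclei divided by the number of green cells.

A quick estimate made with CCAP-Gal80 would mix two populations, because that line leaves some EGFP in the CCAP neurons of these segments in wandering larvae.

A cell is counted whenever it holds detectable EGFP, regardless of when the protein was made. Let N be the number of labeled target cells and p the fraction of them containing the factor. Let R be the number of CCAP cells still green and q their corresponding fraction. There are Np + Rq double-labeled cells, so the estimate is

f = (Np + Rq)/(N + R).

Subtracting the true value gives the error:

f − p = R(q − p)/(N + R).

Adding larvae increases N and R together, leaving this bias intact. We cannot assume that q equals p, so we must bring R to zero.

Burs-Gal80 and Pburs-Gal80 each suppress the reporter in these cells. Cross in either one, then co-stain wandering larvae for EGFP and MIP beside a no-Gal80 control. When the CCAP cells are MIP-positive and EGFP-negative throughout neuromeres 1–4, and the targets remain green, take f as the estimate of p and base the knockdown decision on it.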